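A model told how many parts to find will distort those parts to cover the data. For example, people's memories of a dot drift toward certain regions of a picture. Fitting a preset number of attracting points can collapse neighbouring regions into one and misplace it. The assumed count ends up biasing the measured position.

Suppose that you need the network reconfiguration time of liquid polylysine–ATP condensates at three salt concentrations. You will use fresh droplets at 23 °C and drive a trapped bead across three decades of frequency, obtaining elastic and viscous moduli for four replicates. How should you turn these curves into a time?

Any conversion involves a count, with relaxation modes in place of attracting regions. The familiar inverse crossover frequency presets one. If a fast conformational mode has over about a quarter of the network mode's viscosity, that estimate lands nearer the fast time, sometimes over tenfold too short. Memory researchers need a different experiment to recover their count, but you can usually test yours on the same curves.

1. Fit both moduli together to two Maxwell components, using rad/s and nonnegative parameters.
2. Compare with one component by residuals and an information criterion, keeping the simpler model if adequate.
3. Extend to lower frequencies if the slower time is poorly constrained.
4. Report the slower time as the reconfiguration time, with its bootstrap interval, the faster time and the viscosity ratio.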